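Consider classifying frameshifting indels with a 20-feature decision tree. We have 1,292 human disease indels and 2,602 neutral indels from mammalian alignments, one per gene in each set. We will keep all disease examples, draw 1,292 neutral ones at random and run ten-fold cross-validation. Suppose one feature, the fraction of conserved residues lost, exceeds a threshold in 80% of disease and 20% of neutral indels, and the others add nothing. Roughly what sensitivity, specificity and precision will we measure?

About half the neutral indels are discarded, so a different draw could give a different result. However, a random sample of 1,292 from 2,602 shifts the fraction above threshold by only about one percentage point, with no systematic bias, which is too little to matter.

The tree will split on the conservation feature and, with ordinary pruning, gain or lose little from the others. It will flag roughly 1,034 disease indels and 258 neutral ones, while correctly rejecting about 1,034 neutral ones. Sensitivity and specificity will therefore each be about 80%. Precision in this balanced set will be 1,034 out of 1,292 positive calls, also about 80%.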